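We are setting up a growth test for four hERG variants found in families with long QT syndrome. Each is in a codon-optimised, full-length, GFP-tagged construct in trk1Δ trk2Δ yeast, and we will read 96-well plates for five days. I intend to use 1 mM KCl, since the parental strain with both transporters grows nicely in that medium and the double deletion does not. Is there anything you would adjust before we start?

Plan on about 7.5 mM instead. Your parental strain grows on trace potassium, so it cannot validate the medium for hERG, which assists uptake weakly and is unlikely to rescue at 1 mM. All four variants would appear inactive regardless of function. Since rescue is not consistent between labs, first compare unmutated hERG with empty vector at 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Keep the concentration that separates their growth rates best while empty vector barely grows. If both stay flat, go higher, and if both grow, go lower.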